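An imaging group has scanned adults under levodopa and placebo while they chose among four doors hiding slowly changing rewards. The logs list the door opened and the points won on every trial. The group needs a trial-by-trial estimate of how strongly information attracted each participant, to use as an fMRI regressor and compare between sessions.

Build the regressor from what generates a choice. Reward contributes an expectation μ_i, learned by Kalman filter. Knowledge grows stale as other doors are tried, so let U_i count the distinct alternatives opened since door i (3 if never opened).

Each choice also leaves an urge to repeat. If this fades by a factor 1 − α per trial, a choice k trials ago has normalised weight α(1 − α)^(k−1). Summing gives an update for every door, starting from zero each session:

H_i ← H_i + α(1[i chosen] − H_i).

Adding the three pre-choice contributions in a softmax yields

P(i) ∝ exp[β(μ_i + φU_i + ρH_i)].

A previous-choice bonus forces α = 1. The discarded history is largest where U is small, so omitting it pulls φ downward. A drug that weakens repetition relaxes that pull, potentially concealing reduced exploration. Hence fit hierarchical drug shifts on both ρ and logit α, alongside β and φ, before exporting the chosen door's φU.

The derivation does not establish the bias's size or the best bonus. Cross-validate both history terms with both the count and Kalman uncertainty, and verify that simulated habit changes are not recovered in φ.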